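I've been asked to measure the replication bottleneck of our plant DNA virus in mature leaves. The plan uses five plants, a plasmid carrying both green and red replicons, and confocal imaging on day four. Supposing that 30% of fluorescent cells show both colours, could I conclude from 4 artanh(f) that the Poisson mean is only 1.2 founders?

That formula chooses a proportion for me, and when such a choice is wrong, the remaining estimate makes up the difference. Rodent satiety ratios do this: by assuming no food is left from earlier meals, they make small meals seem unusually filling.

Here the choice is that half the founders are green. If green is scarce, doubles are scarce, and I would blame the bottleneck. The same 30% fits 2.0 founders at a 20% share, or 3.6 at 10%. So 1.2 would be only a floor.

The shared plasmid is no protection, as one colour can still found just 13–32% of lineages. I'll keep green-only (G), red-only (R) and double (B) counts for each plant, calculate ln(1 + B/R) for green and ln(1 + B/G) for red, and report the total with the measured share.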